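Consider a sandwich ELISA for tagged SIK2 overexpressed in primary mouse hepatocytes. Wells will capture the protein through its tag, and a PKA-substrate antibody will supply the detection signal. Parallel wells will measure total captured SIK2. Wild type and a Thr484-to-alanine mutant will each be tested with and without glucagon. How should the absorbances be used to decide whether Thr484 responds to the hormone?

A well reports all the detection antibody bound to SIK2, wherever on the protein it binds. Let R be the blank-corrected phospho-signal divided by total SIK2. In the linear range, R is approximately the sum of w × p over recognized sites, where p is the fraction phosphorylated and w is the detection efficiency at that site.

The induction is then D = R(glucagon) − R(basal), or the sum of w × Δp. An alanine substitution deletes one term and leaves the rest. D can therefore stay well above zero even when Thr484 truly responds.

Blots of SIK2 overexpressed in hepatocytes behave this way. The antibody detects several sites, and induction survives single substitutions but vanishes with three or four combined. Reading it in a well does nothing to separate those sites.

It follows that Thr484 stays a candidate when its mutant responds. Find the other terms by mass spectrometry of treated and untreated protein, and confirm the sites on endogenous SIK2 with validated site-specific antibodies. Then plate combined mutants alongside wild type and the singles, and select a set that takes D to background.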